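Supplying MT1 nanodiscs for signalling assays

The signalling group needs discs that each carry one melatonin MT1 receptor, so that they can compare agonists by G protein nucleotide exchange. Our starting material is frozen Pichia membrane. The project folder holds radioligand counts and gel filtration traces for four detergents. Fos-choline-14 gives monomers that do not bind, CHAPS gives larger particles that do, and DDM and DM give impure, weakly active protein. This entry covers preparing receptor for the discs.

1. Make every purification buffer with 50 mM HEPES pH 7.4, 500 mM NaCl, 1 µM D600 and cholesteryl hemisuccinate at one tenth of the detergent weight. Ligand and sterol support the fold.
2. Extract membranes (2 mg/mL protein, 1 mM PMSF) for five minutes at room temperature in **0.25% Fos-choline-14 plus 0.1% CHAPS** (w/v). The first separates receptors, and the second preserves binding.
3. Spin at 100,000 × g for 45 minutes to remove insoluble material.
4. Run anti-FLAG and size-exclusion columns in **0.1% of each detergent**. Never let Fos-choline-14 fall below CHAPS by weight. CHAPS-rich buffer seems gentler, but it restores oligomers, which could load several receptors into one disc. CHAPS works well below its roughly 0.5% critical micelle concentration because Fos-choline-14 provides the micelles.
5. Collect monomers, measure binding and check size by negative-stain electron microscopy, since oligomers also bind. Expect only about a tenth of the protein to appear active.
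6. Reconstitute, then verify coupling before comparing agonists. Agonist-bound MT1 should speed nucleotide exchange roughly tenfold over empty discs.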